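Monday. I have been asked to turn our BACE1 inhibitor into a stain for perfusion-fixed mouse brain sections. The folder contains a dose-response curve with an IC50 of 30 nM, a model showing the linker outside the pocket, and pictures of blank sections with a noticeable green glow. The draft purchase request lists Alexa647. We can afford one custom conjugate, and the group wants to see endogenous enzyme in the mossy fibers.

I should change the order to Alexa488. That green glow makes far red tempting, but a dark channel is useless if the probe will not stay on the enzyme.

Does the exposed linker protect me? No, because I am attaching something about the size of the inhibitor, and the whole molecule has to bind. Swapping a sulfonated rhodamine for the cyanine Alexa647 can cost two orders of magnitude in potency. A quick trial on live transfected cells would not reassure me either, since a weakened probe can pass that and still leave fixed tissue blank. Alexa568 is my reserve color, though its tissue contrast may be worse.

When the conjugate arrives, I will assay it next to the parent, with probe-only wells to catch dye fluorescence in the readout. Then I will titrate it on our actual sections. The signal must vanish in knockout tissue and after preincubation with about 2 µM unlabeled inhibitor.

The evidence for this preference is narrow, and some rhodamines also damage binding, so those checks decide whether we keep the probe.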